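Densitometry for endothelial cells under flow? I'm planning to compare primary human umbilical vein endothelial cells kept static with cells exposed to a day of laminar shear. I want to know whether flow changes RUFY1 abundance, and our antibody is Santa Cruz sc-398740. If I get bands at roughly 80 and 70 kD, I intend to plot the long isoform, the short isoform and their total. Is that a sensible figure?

Best answer: Keep only the first of those plots. In HeLa lysates, sc-398740 detects long RUFY1 at about 80 kD, but the band it gives at 70 kD is non-specific and remains when RUFY1 is knocked down. The short isoform does exist, but running at its size doesn't identify a band.

The antibody's behavior in endothelial cells is untested, so work on the assumption that the same applies. In that case, your short-isoform plot would mostly track something else, and your total would contain background that, if constant, makes any response to flow look smaller.

Should you later need the lower band, it has to disappear on knockdown in your own cells. Blot control and knockdown lysates together, using an siRNA against both isoforms and starting at 60 hours. Going by HeLa, expect only the upper band to fall, which means the lower stays out.

For this figure, box the 80 kD band alone, divide by α-tubulin, and plot shear relative to static on an axis labeled "long-isoform RUFY1".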